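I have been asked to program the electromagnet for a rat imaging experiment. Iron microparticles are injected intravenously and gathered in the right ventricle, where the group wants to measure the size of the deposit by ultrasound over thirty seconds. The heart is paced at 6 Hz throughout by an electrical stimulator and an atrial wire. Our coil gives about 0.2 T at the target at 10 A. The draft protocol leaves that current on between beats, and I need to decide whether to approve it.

The atrial wire is what triggers each beat here, so the particles only have to stay where the probe can see them.

I would object to current between beats if the iron itself were meant to excite the ventricle. Loose particles seem to pace by coming away from the wall and hitting it again, which requires the field to be absent for most of the cycle. Holding them down then costs nearly all capture. Electrical capture needs no such movement, and interrupting our field would just let blood carry off the deposit we want to measure.

I will therefore approve the steady 10 A. It will run during injection, for 30–60 seconds afterward to complete collection, and on through the imaging window. Beforehand I will run the coil on the bench for that whole duration to make sure it does not overheat. We will set the stimulator above its threshold in the usual way, confirm on arterial pressure that every stimulus produces a beat, and measure the deposit at the same phase of each cycle.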